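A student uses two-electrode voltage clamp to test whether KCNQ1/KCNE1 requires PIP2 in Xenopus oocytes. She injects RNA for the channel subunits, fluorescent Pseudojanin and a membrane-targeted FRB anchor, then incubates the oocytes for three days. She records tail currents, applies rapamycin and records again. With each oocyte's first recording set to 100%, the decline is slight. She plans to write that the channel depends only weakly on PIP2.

**1. What does setting the first recording to 100% assume?**

It assumes that the phosphatase did nothing during incubation. Yet rapamycin only relocates an enzyme that is already active and can probably reach membrane lipids from the cytosol. With the anchor present, a very sensitive current may be almost gone before recording begins, and normalising hides that.

**2. Which measurement should come before her conclusion?**

She needs oocytes from the same batch expressing channel, anchor and phosphatase-dead Pseudojanin. She should select both groups by fluorescence, retain those with weak currents, and record without rapamycin at a fixed time after impalement. After dividing currents by capacitance, she calculates at each voltage:

Basal inhibition = 1 − (mean active density / mean dead density).

Reports are mixed and the effect may not occur in every preparation, so this comparison is how she finds out for oocytes.

**3. How does the answer change her interpretation?**

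Matching densities let her interpret after/before ratios against time-matched dead controls. A much lower density with active enzyme must be reported as inhibition. Her slight decline would then concern only residual current and could not establish weak dependence.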